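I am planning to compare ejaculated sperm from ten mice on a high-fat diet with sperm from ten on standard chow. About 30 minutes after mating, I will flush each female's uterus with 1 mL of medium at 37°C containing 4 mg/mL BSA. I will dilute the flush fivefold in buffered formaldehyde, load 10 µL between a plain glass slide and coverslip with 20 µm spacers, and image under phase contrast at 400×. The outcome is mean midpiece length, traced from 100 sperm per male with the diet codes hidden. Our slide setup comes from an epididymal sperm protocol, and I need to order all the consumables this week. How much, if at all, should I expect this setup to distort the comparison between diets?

The usual worry with plain glass is that live sperm stick to it, which can distort motility measurements. Yours will be fixed before they touch the slide, and you are measuring a length, so sticking does no harm. For the same reason, diluting the BSA does not matter at that stage.

Could sperm be lost selectively earlier? Uterine flushes contain seminal secretions, mucus and cells that epididymal samples largely lack, and these may trap sperm in clumps. That could reduce the number you can trace, but to bias the result, trapping would have to depend on midpiece length and do so differently between diets. Nothing you describe suggests that. Numbers should also be adequate: even 500,000 recovered sperm in the final 5 mL gives 100 per µL, or 1,000 per slide.

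Fixation could shrink the cells slightly, but the midpiece is supported by dense fibers and a mitochondrial sheath, and both groups receive the same treatment. A shared proportional shrinkage would barely alter the difference between them.

The 20 µm gap prevents crushing but allows some tilt, which shortens the projected length. A 22 µm midpiece with one end 2 µm higher appears as the square root of (484 − 4), or about 21.9 µm. Much steeper tilts would be visibly out of focus, and fixed sperm tend to settle flat.

Finally, the junction with the principal piece can be subtle under phase contrast, and a droplet or bend may obscure it. Diet could conceivably change how often that happens, but blinding protects against expectation bias, and ordinary endpoint uncertainty mainly adds noise that averages down over 100 cells per male.

I would expect negligible distortion of the diet comparison, and I am fairly confident of that. Order the plain slides, coverslips and spacers as planned.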